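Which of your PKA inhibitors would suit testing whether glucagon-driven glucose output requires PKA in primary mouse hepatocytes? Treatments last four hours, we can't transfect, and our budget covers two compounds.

I'd buy Rp-8-Br-cAMPS and H89. I don't sell reagents, but both are widely available, and their different mechanisms make agreement between them more convincing.

- Rp-8-Br-cAMPS is the more selective, blocking cAMP binding to the regulatory subunits. Pilot 100, 250 and 500 µM with a 45 to 60 minute pretreatment. High cAMP outcompetes it, so omit IBMX and use submaximal glucagon, usually around 1 nM.
- H89 blocks the catalytic subunit's ATP site. Start at 10 µM, added 30 minutes ahead. It also inhibits ROCK, S6K and AMPK, so it can't establish PKA dependence alone.

If you can afford it, BLU0588 is a more selective replacement for H89, though you'll need to titrate it. Myristoylated PKI 14-22 is another option, but uptake and stability over four hours are less dependable.

Keep the inhibitors present throughout, in medium without glucose or phenol red. For gluconeogenesis, deplete glycogen first and supply 20 mM lactate with 2 mM pyruvate. Include matched vehicle and inhibitor-only wells, normalize to protein, and check LDH release, since sick hepatocytes also make less glucose.

Blot for phospho-PKA substrates at 15 minutes and four hours, because unchanged glucose output is only informative if PKA stayed inhibited. If only H89 works, retry with three- to fourfold less glucagon, provided output still rises clearly, before blaming its other targets. Using 48-well plates will make the expensive Rp compound go much further.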